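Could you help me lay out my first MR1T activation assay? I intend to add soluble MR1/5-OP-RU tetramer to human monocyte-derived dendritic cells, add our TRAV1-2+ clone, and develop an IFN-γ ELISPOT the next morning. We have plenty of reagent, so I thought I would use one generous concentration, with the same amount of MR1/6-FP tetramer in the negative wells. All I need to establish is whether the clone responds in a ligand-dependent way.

Run a dose-finding plate before you commit to that generous concentration. Because 6-FP is non-stimulatory, you would expect its tetramer to be negative at any dose. Yet MR1/6-FP that does nothing when coated on a plate can elicit IFN-γ when dendritic cells receive a lot of it. This rests on qualitative evidence from just one clone, and the cause is unknown, but yours is the kind of assay in which it occurs.

First, prepare an MR1/5-OP-RU series from your highest intended concentration down through 0.2 to 1 pM, which is roughly where the response is half-maximal with dendritic cells. Add a point or two below that.

Second, prepare the same series of MR1/6-FP. This matters most, because there is no established concentration below which you can assume it is silent.

Third, plate both series with your own dendritic cells and clone together. Include wells with both cell types and no tetramer, and judge each control dose against those.

Fourth, if the control climbs, compare it with plate-bound tetramer and with soluble tetramer in wells lacking dendritic cells. You need both because coating and feeding differ in soluble material as well as in presenting cells. Don't equate coated and soluble doses, since you don't know how much sticks.

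Fifth, follow up any rise with a second lot, and with anti-MR1 antibody 26.5 beside an isotype control. Expect the antibody to raise the agonist's half-maximal dose about 30-fold, though it may or may not block the 6-FP response. It binds both the added MR1 and the cells' own, so it cannot show which one your clone sees.

If the control stays flat, use it throughout the tested range. Otherwise, lowering the dose is the first thing to try, without any guarantee. Go ahead at a matched concentration where your plate shows a clear agonist response and MR1/6-FP at background.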